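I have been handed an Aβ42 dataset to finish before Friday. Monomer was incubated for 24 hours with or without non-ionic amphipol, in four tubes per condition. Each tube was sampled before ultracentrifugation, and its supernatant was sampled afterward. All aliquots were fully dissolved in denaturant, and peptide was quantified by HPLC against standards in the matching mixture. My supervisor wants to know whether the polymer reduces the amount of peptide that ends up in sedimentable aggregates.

Amphipol added to monomer makes me pause over the readout. With thioflavin T, that mixture can stay dim while forming plenty of fibrils, perhaps because polymer coats them and keeps the dye out. It can then read almost like a fibril-free preparation of trapped oligomers. If I had been given fluorescence values, I would need micrographs before claiming inhibition.

These numbers, though, are peptide concentrations from HPLC. Nothing depends on a dye reaching a fibril surface, and peptide that pellets is missing from the supernatant whether or not it carries polymer. The measurement answers the question I was asked, so I can do the ordinary analysis without booking microscope time.

For each tube, I will convert peak areas to concentrations, correct for dilution, and calculate the sedimented fraction as 1 − (supernatant concentration / total concentration). I will plot all the tubes and report the difference between the condition means with a confidence interval. If the fraction is clearly lower with amphipol, I will write that the polymer reduced sedimentable aggregate at 24 hours.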